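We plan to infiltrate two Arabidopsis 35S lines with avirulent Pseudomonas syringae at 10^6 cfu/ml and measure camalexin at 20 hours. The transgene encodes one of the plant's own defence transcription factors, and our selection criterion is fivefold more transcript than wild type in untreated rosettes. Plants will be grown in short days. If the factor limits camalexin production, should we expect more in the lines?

You are carrying a difference measured at rest into a situation that can move both sides of it. When the control can switch on the very gene you have added, a head start may vanish even though the added copy keeps working.

Infection can induce a native gene enough to erase a fivefold transcript advantage. Separately, 35S output may decrease, stay the same or increase within about a day of infiltration. Labs differ on this, and no one has established why. Your genotypes could end up with similar amounts of the factor and similar camalexin, and you would wrongly decide that the factor isn't limiting. The excess could also be larger than you think.

Expect more camalexin only if the lines still overexpress in the infected leaves, and check that directly. Split the 20-hour tissue between camalexin and expression assays, and include untreated and time-matched mock leaves of all three genotypes. Choose primers and an antibody that detect native and transgenic products together, and normalise to references proven stable under infection. Infected line divided by mock line tells you how the level has moved. Infected line divided by infected wild type is the overexpression figure to report beside your camalexin data.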